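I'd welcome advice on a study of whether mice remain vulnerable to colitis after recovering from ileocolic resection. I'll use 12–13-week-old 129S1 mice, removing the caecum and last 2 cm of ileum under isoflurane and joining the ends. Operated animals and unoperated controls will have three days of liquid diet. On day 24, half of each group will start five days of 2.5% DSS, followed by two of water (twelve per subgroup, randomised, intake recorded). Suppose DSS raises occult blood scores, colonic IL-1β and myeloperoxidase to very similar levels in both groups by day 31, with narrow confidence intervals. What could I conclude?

Each group has its own DSS-free comparison, so you can see that DSS produced the inflammation, and the intake records let you confirm comparable doses.

Without a sham operation, you cannot separate resection from anaesthesia, laparotomy and bowel handling. That would matter if the groups differed and you wanted to assign the cause. Here they respond alike, so surgical stress could mislead you only by almost exactly cancelling an effect of resection across all three measures. That is unlikely, particularly as the acute response to surgery largely settles within a week or two and your challenge starts on day 24. Besides, any animal that has recovered from a resection has also been through the operation.

You could conclude that mice recovered from ileocolic resection remain susceptible to acute DSS colitis, with bleeding and colonic inflammatory markers comparable to those of unoperated mice. The narrow intervals would argue against either substantial protection or substantial worsening on these measures at this dose and time point.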